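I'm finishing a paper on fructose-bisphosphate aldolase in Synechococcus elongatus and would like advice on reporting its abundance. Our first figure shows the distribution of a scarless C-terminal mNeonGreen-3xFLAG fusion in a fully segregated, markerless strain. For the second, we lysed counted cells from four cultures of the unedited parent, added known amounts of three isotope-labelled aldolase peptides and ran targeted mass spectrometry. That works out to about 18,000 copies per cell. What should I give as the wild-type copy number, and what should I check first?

Report about 18,000 copies per cell. Had you counted the fluorescent fusion, I would have suggested provisionally doubling the number, since that tag tends to lower protein abundance by about half in this species. But your lysates came from the unedited parent. The protein you quantified never carried a tag, so only the usual checks are needed.

1. Confirm that all three peptides are unique to this aldolase and that their signals lie within the linear range.

2. Check that lysis and digestion were close to complete, because peptide standards cannot account for protein that was never extracted or cleaved.

3. For each peptide, multiply the light-to-heavy ratio by the moles of standard added and by Avogadro's number. Divide by the number of cells represented in that sample.

4. Make sure the peptides agree, combine them within each culture, and give the mean and spread of the four cultures.

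State the growth conditions and that the count refers to subunits. Identify the strain used in each figure legend.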